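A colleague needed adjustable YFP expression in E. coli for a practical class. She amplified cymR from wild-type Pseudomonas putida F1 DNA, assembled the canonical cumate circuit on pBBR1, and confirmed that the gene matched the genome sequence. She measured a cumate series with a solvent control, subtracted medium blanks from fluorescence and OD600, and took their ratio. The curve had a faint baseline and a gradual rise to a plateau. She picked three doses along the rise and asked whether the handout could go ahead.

Taking a cumate circuit as built and reading doses from its curve can leave you with avoidable leak and a cramped range if the repressor is CymR^AM. Its S110G and A171V substitutions weaken the off state on pBBR1, and both should be reverted when tight control matters.

Her gene, however, matches the wild-type genome, so it already encodes Ser110 and Ala171. A faint baseline is compatible with an ordinary canonical circuit. Her normalization is right, and her doses lie in the graded region. The handout can go ahead as planned.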